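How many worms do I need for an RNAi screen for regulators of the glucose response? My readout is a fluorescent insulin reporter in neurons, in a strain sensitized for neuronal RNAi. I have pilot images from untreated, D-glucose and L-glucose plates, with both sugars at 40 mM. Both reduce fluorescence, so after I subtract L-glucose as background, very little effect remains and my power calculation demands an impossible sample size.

Your subtraction may be discarding the effect you want to screen. L-glucose is not metabolized, yet it can mimic glucose biologically, so its effect cannot be assumed to be osmotic background.

Before sizing anything, rerun the pilot with 40 mM sorbitol added as a separate condition. Calculate D-glucose minus sorbitol and L-glucose minus sorbitol, with confidence intervals. If both are clearly negative, power the screen on the fraction of D-glucose minus sorbitol that a useful hit would remove. If both sit tightly around zero, you would probably be screening for osmotic regulators.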